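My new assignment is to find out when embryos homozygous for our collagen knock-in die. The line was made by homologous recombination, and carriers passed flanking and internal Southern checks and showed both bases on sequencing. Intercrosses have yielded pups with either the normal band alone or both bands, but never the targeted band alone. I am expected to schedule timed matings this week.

Would I recognise a living homozygote? If targeting left a normal copy within a tandem duplication larger than our probed fragments, homozygotes would show both bands and be scored as heterozygotes. Our validation would miss that.

Before collecting embryos, I will run digital PCR on the two-band pups, targeting sequence shared by both versions beside the mutation. Copies equal 2 × (target/reference in pup) ÷ (target/reference in wild type). Two throughout supports replacement and justifies investigating lethality. Threes and fours indicate a duplication, with the fours being my missing homozygotes.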